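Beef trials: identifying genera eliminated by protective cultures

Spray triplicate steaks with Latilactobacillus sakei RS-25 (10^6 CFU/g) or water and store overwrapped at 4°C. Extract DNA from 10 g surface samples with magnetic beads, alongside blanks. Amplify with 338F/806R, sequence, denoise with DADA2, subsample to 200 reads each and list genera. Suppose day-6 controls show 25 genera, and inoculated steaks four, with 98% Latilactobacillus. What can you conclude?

Start with what 98% means at this depth. Of 200 reads from an inoculated steak, 196 belong to Latilactobacillus, leaving four to represent everything else. You could not have listed more than five genera, however many were present. Finding three other genera among those four reads is entirely compatible with a diverse background community.

The inoculum can create this pattern without killing anything. You added 10^6 CFU/g of an organism that grows on chilled beef, and its DNA competes with the residents' DNA for a fixed number of reads. A genus making up 10% of the remaining community would be 0.2% of the total, giving 0.4 expected reads and being missed about two-thirds of the time. One making up 1% would be missed about 96% of the time. Controls have up to 200 reads describing their resident community, so equal subsampling leaves up to a fiftyfold difference in effective depth. That is enough to explain the whole fall from 25 genera to four.

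Real suppression is plausible, but percentages cannot separate fewer competitors from more Latilactobacillus. DNA can also persist after cells die, so even a detected genus is not necessarily alive.

You can conclude that Latilactobacillus dominates the amplicons from inoculated steaks, but you cannot identify any genus as eliminated, or say that richness fell. Go back to the unsubsampled reads and resequence if necessary. At 98% dominance, about 10,000 reads yield 200 background reads, and 50,000 yield 1,000. Remove Latilactobacillus from both groups and compare the remainder at equal depth, checking rare genera against your blanks. Then use a spike-in or total 16S qPCR to estimate abundance per gram, and confirm candidates such as Pseudomonas and Brochothrix by selective plating. Report log reductions, or absence at a stated detection limit.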